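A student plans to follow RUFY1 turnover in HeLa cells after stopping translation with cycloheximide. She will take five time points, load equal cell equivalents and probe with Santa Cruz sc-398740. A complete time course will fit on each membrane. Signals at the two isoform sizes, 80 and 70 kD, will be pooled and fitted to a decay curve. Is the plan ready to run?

Variation between blots, the customary objection, is dealt with by keeping each series on one membrane. The weak point is that a single matching property is being accepted as identification. Different substances can agree in one property, and the amount of the anticipated substance is then overstated. A crystalline drug, for example, can be mistaken for amorphous material because one band in its Raman spectrum coincides with that of the melt.

Here the matching property is apparent mass. A stable, unrelated protein at 70 kD would keep the pooled signal high as RUFY1 disappeared. The student would infer too long a half-life, or a protected pool that does not exist.

The analysis therefore needs changing. In HeLa lysates, sc-398740 detects long RUFY1 at 80 kD, but its 70 kD band is unaffected by knockdown and is non-specific. Whatever that band does during the chase, it does not belong in the fit. She should resolve the bands fully, measure only the upper one against background free of the lower, and express each loading-corrected value relative to time zero. The resulting half-life should be reported for the long isoform only.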